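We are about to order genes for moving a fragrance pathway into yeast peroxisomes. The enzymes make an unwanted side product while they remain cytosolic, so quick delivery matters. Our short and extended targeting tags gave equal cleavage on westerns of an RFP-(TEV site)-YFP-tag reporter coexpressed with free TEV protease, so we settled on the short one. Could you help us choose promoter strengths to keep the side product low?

Reopen the tag choice first, because it could matter more than the promoters. Equal cleavage is compatible with about a tenfold difference in timely delivery. The likely, though unconfirmed, reason is that reporter carries protease into the peroxisome and gets cut anyway.

Put your existing strains under a confocal microscope. Diffuse RFP lost its tag before import, whereas punctate RFP got in first. At matched expression, with both pools detectable, compare background-subtracted mean RFP inside YFP spots with that in the cytosol. Order the tag giving the larger ratio, then tune promoters.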